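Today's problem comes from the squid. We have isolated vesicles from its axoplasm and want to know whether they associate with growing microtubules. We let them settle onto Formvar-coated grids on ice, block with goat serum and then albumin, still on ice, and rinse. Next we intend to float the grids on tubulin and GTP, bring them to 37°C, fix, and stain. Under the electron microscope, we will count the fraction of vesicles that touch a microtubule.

Before you add that tubulin, think about the film between the vesicles. Formvar blocked only on ice can still hold microtubules at 37°C. Some will lie against vesicles by chance, and you will count that as binding. Warming may expose unblocked sites, although that explanation is unproven, and plain warm buffer would supply nothing to cover them.

So block again at the assay temperature. Give the grids 15 minutes at 37°C on 10% normal goat serum in Tris-buffered saline, with protease inhibitor cocktail at 1:100 to protect the vesicle proteins. Rinse briefly, float on cold tubulin with GTP, and warm in a humid chamber for about five minutes before fixing.

The support for this step is mostly qualitative and comes from one assay system, so check it. Count microtubules in random fields on vesicle-free grids that are unblocked, cold-blocked, or blocked at both temperatures. The first confirms polymerization. The last should be nearly bare, and if it isn't, lengthen the warm block and retest. Then ask whether vesicles make more contacts than similarly sized, identically blocked latex beads.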